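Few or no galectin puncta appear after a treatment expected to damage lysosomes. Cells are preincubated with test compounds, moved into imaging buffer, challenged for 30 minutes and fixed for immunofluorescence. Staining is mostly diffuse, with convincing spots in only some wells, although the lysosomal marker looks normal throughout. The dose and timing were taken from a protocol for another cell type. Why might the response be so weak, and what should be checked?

The borrowed dose or timing is probably too mild for these cells. Check in this order:

1. Titrate fresh drug without test compounds. For LLOMe, try 0.25 to 2 mM for 30 and 60 minutes, since sensitivity varies with cathepsin C levels.
2. Compare imaging buffer with medium on the same plate. Cool or acidic buffer reduces uptake, so keep it at 37°C and pH 7.4.
3. Match responding wells to the plate map. Weak bases and cathepsin inhibitors can block LLOMe action, and uneven density adds variation.
4. If strong challenges also fail, stain a known responsive line alongside, or try galectin-8 in place of galectin-3.

Normal LAMP1 staining does not exclude damage. LysoTracker loss without galectin puncta suggests small lesions or simple neutralisation, and ALIX or CHMP4B recruitment would point to lesions.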